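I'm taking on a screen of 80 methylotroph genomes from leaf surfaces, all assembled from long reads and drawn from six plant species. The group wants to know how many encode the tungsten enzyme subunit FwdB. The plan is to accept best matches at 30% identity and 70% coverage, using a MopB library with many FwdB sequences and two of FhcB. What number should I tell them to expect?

I'm being asked to recognize a metal enzyme by its general appearance, among organisms likely to own a metal-free version. Wherever a protein has been kept on as a scaffold, most of the ancestral resemblance can persist, and the vanished ligand makes little difference to a search.

FhcB is that scaffold here, and it belongs to a one-carbon pathway common in methylotrophs. It is known to turn up among FwdB hits, and having only two references for it probably makes matters worse. I expect the raw count to run high, suggesting a tungsten enzyme in strains that have none. I can't say by how much.

I'll tell them that the first number is only a ceiling on detected carriers, since including FhcB in the library doesn't screen it out. Before quoting prevalence, I'll broaden the FhcB references and align every full-length translation, best scorers included, keeping any selenocysteine. Using a solved FwdB structure, I'll require cysteine or selenocysteine at the metal-ligand position, then compare with a tree and neighboring genes. The group will get the proportion of hits excluded and the carriers out of 80, with and without unresolved candidates.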